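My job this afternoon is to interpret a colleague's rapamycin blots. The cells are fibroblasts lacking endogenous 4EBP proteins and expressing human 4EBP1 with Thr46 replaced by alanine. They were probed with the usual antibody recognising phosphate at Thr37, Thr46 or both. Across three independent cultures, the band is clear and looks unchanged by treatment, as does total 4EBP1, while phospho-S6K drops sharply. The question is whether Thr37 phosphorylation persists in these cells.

With wild-type protein, I would hesitate over this antibody. Molecules going from two phosphates to one remain detectable, which can disguise inhibition. But this construct has alanine at position 46, and there is no endogenous protein. Only Thr37 can supply the signal, and losing that phosphate means losing binding. There are no single and double forms of this pair to resolve, so routine densitometry will do.

I'll make sure the exposures lie within the linear range, subtract background, and include all the 4EBP1 bands in each lane, since phosphorylation elsewhere can alter mobility. Then I'll normalise phospho signal to total 4EBP1 and express each rapamycin sample relative to its matched control. The three ratios will go on the plot with their spread. The S6K result already shows that the drug reached its pathway.

If those ratios cluster around one, I'll report that Thr37 phosphorylation shows no detectable response under these conditions. I'll limit that statement to this mutant, because the wild-type protein may behave differently.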